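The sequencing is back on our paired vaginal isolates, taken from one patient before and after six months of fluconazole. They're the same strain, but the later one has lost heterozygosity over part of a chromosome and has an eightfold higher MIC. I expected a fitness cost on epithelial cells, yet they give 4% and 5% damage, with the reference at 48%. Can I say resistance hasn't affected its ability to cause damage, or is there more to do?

Not yet. Both isolates are so near background that you couldn't detect a reduction. You can say that both caused little damage under these conditions, and that this predates treatment.

To go further:

1. Check hyphae on the cells, since poor filamentation would explain both low values. If you used serum-free DMEM, repeat in serum-free, phenol red-free RPMI-1640. Many vaginal isolates filament poorly in DMEM while the reference still works, though most cause much less damage than it even in RPMI.
2. If needed, try a tenfold higher inoculum and a 48-hour endpoint. Compare the pair only where the earlier isolate gives clear damage, with uninfected controls and three independent runs.
3. Measure fitness directly with growth curves and a 1:1 competition, with and without fluconazole, tracking a SNP in the homozygous region. Damage is a poor proxy, and resistance needn't carry a cost.

If damage stays low, compare adhesion and invasion instead. Also check whether the region includes ERG11, TAC1 or MRR1, which could explain the MIC.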